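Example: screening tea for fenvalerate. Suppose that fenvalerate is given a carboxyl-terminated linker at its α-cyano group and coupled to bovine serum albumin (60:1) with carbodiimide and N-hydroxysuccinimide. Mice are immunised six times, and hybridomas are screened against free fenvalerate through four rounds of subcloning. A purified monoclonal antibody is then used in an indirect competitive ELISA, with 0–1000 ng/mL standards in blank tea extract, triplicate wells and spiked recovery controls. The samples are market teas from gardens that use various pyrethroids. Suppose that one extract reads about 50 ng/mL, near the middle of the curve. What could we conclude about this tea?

The colour in this assay measures antibody left on the coated well, so anything that occupies the antibody or weakens its binding will read as fenvalerate. A tea free of fenvalerate should match the zero standard unless another residue or the extract itself does this.

Other pyrethroids are the obvious candidates, since cypermethrin, deltamethrin and permethrin share the phenoxybenzyl group. However, a linker at the cyano position leaves both ends of the hapten exposed, including the distinctive chlorophenyl and isopropyl groups. Those three compounds have a dihalovinyl cyclopropane there instead, a substantial change in shape. A monoclonal selected on free fenvalerate is likely to depend on that end for tight binding, although the screen does not guarantee it. At 1% cross-reactivity, another pyrethroid would have to reach 5,000 ng/mL to give this reading. Assuming roughly 10 mL of final extract per gram, that is 50 mg/kg, far above ordinary residues. Cross-reactivity would need to approach 10% or more, alongside a heavy residue, to explain the result. Esfenvalerate is a different case, because it is one of fenvalerate's own isomers and belongs in the finding.

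Tea polyphenols and extraction solvent could also suppress binding. Standards in blank tea extract absorb most of this effect, and spiked recoveries check it. Differences between teas might shift a reading near the detection limit, but are unlikely to remove about half the signal when recoveries are acceptable.

The tea therefore most likely contains fenvalerate, at about 50 ng/mL of extract, without distinguishing its isomers. Multiplying by the extract volume and dilution, then dividing by the tea mass, gives the residue, which would be roughly 0.5 mg/kg at the ratio assumed above. This is a credible positive screen, with the usual chromatographic confirmation needed before regulatory action.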